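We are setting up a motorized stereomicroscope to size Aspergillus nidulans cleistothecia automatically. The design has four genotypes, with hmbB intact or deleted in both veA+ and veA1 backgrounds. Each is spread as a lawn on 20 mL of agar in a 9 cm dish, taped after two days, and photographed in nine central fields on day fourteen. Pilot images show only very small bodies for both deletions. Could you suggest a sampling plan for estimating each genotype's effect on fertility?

Fix the cultures first, because extra images cannot capture bodies that never formed. In either veA background, hmbB deletions stay tiny and nearly barren on taped or ordinary unsealed plates. You could understate their attainable diameter more than twofold while the controls look perfect.

Add dishes containing 40–45 mL of complete medium, with lids left unsealed from the start, for all four genotypes. Replace lawns with point inocula so that colonies have free edges. Keep them dark at 37 °C and out of airtight enclosures.

Program the stage to trace the whole perimeter as well as the interior, since the scarce normal-sized bodies develop at the edge. Report the frequency and diameter of each size class, because an overall mean would bury them.

Image separate plates at two, four and six weeks, checking for drying. Size alone does not establish fertility, so crush at least ten cleaned bodies individually, count the spores and test viability. Expect abundance only at four to six weeks, as viability approaches zero.

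Intermediate oxygen restriction is the likely explanation, but evidence is sparse. Retain taped and ordinary unsealed arms to verify the effect.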